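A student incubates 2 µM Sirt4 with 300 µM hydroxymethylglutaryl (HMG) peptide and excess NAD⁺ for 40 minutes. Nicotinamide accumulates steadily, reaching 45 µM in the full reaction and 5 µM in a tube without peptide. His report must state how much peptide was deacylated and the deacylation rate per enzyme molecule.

**1. Why is 40 µM a poor estimate of the product?**

It assumes that every NAD⁺ cleaved removes one acyl group. That holds approximately for acetyl peptide, but HMG peptide also makes Sirt4 hydrolyze NAD⁺ unproductively, inflating the estimate about 2.5-fold. The tube without peptide has none of this stimulated hydrolysis, so subtracting it leaves the error intact.

**2. What should he report from the present data?**

He should use product = f × net nicotinamide, with a provisional coupling fraction f of 0.4. This gives about 16 µM product and 284 µM remaining substrate. The rate per enzyme is 16 / (40 × 2) = 0.2 min⁻¹.

**3. How can he make the estimate reliable?**

Support for 0.4 is limited, so he should determine his own value. He stops samples at zero and 40 minutes with equal volumes of 0.5% trifluoroacetic acid, measures both peptide forms by calibrated HPLC, and divides product formed by net nicotinamide. Product should match substrate loss, and an acetyl control should give f close to 1.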